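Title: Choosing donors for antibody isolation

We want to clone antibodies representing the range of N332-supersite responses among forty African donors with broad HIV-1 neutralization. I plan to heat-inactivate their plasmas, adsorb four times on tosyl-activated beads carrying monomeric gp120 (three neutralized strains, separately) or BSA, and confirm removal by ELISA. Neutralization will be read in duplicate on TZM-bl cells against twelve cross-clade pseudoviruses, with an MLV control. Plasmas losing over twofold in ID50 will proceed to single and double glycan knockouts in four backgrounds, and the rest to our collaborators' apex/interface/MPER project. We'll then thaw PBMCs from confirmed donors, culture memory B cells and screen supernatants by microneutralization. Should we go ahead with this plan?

The aim is to capture the range of N332 responses, so I care as much about who gets excluded as who gets confirmed. Antiretroviral drugs or other nonspecific inhibitors could mimic breadth, but MLV should reveal most such activity. BSA beads account for dilution and nonspecific loss, and four rounds with an ELISA check make incomplete adsorption unlikely. Neighbouring glycans can substitute for N332, but double knockouts in four backgrounds address that reasonably well.

Could we finish with excellent N332 antibodies and still have a distorted collection? The adsorption step requires the neutralizing antibodies to bind bead-coupled monomeric gp120. Many against this supersite do, so the method should yield convincing donors. However, others may depend on the V1 and V3 arrangement or glycan processing of the native trimer, and bind monomer poorly, though results differ between labs on whether N332-dependent plasmas resist gp120 depletion. Using three strains helps with sequence variation, but all three lack that trimer context, and neutralizing a virus doesn't guarantee binding its gp120.

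Such a plasma would lose its gp120 binders, pass the ELISA check and keep its neutralizing titre. It would then leave for the apex/interface/MPER project without our ever testing its N332 dependence. The final microneutralization screen could recover trimer-preferring antibodies, but those donors' cells would never be thawed. That loss would be tolerable if we only wanted some N332 antibodies, but here it removes part of the diversity we want to describe.

I would go ahead with one change: test all forty plasmas on the glycan knockouts before allocating donors, and retain those with N332-supersite dependence whether or not gp120 depletes their activity. This uses viruses already planned, and adsorption remains useful for choosing contrasting donors. I expect the original filter would miss only a minority, possibly none in a cohort this size, but I am fairly confident that the risk justifies the extra plates.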